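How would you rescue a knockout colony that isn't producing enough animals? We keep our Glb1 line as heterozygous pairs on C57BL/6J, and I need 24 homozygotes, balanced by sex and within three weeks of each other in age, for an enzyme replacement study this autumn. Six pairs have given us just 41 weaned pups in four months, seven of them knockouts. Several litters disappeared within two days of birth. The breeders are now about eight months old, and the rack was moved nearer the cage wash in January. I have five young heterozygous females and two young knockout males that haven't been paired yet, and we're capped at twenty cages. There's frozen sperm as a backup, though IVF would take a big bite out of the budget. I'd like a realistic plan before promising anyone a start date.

Move the rack away from the cage wash and put both knockout males with the five young females now. Disturbance and ageing breeders are your likeliest problems, and this cross gives half knockouts. Young Glb1 knockout males generally breed, but replace any with a heterozygote if there's no pregnancy within a month. Provide nesting material and leave newborn litters undisturbed.

Five females will give perhaps 10 to 12 knockouts per round, so use that round to expand. Then mate 14 to 16 females in the same week, as trios, retiring the old pairs to make room. At 75% littering and six weaned each, expect about 35 knockouts, enough to balance sexes.

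Promise weanlings in about five months, confirming after the first litters. Staggered, randomised cohorts are your cheapest fallback. Use IVF if nothing survives by eight weeks.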